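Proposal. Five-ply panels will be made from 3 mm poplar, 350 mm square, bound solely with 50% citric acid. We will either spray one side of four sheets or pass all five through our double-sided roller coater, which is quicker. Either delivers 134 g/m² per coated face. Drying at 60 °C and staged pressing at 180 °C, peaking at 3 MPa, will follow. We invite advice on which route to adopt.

Review. These routes differ in more than speed, because one treats both halves of every joint. That is often harmless with a conventional adhesive, but the reassurance doesn't transfer to a treatment that makes the substrate itself the binder.

The coater would bring two fully treated poplar faces together, a pairing that delaminates severely. The evidence is qualitative and the mechanism unknown, but the time saved would probably be lost in rejected panels. Halving the coater's output is not a proven fix.

Adopt the spray route, and specify that every coated face must meet untreated wood. Apply 16.4 g of solution to each of the four faces, mark them, and dry for six hours. Stack them all facing upward, with the unsprayed sheet on top.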